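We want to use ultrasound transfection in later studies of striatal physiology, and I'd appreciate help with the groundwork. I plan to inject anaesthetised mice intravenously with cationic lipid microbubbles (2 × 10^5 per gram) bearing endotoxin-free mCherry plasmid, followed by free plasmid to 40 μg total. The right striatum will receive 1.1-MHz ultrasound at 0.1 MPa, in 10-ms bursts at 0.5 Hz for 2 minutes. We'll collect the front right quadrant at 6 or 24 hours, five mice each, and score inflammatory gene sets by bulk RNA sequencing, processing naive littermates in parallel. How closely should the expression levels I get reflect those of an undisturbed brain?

Microbubbles stay inside blood vessels, circulate for a few minutes and are cleared mainly through the lungs, liver and spleen. Their effect on the brain depends largely on how hard they are driven. At 0.1 MPa and 1.1 MHz, the mechanical index is about 0.1, and your 60 bursts total only 0.6 seconds of exposure. That should give gentle, stable oscillation, below the usual range for barrier opening and the sterile inflammation that accompanies it.

Could the cationic bubbles inflame the brain just by circulating? Cationic lipid complexed with DNA can provoke systemic cytokines, but typically at tens to hundreds of micrograms of lipid per mouse. A 25 g mouse here receives five million bubbles, whose shells amount to roughly a microgram or less, and very little of that will remain in the brain. The free plasmid is endotoxin-free, rapidly degraded in blood and far less stimulatory than complexed DNA. The injection is therefore unlikely to shift inflammatory scores across a brain quadrant.

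You should expect expression levels close to those of an undisturbed brain, with inflammatory gene sets at or near the naive littermates' values at both times. Transcripts such as Tnf, Il1b, Ccl2, Icam1 and Gfap should show no substantial coordinated rise. Any small, passing response to the procedure is more likely at 6 hours and should have largely faded by 24.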